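Mirin is meant to reveal whether reversed DNA replication forks are being degraded: inhibit the nuclease, and see whether more appear under the electron microscope. But I read that it also suppresses gaps made by a rival restart pathway, and possibly steers forks toward reversal. Some rescued forks might never have existed without it.

What I take from this is that a drug used to stop something's removal may also alter its supply, so the rescued state needn't represent the untreated one.

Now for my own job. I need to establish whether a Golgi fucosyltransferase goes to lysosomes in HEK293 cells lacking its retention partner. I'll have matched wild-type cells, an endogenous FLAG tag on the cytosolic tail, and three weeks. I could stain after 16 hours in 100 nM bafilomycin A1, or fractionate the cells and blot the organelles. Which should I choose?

The first option is another rescue experiment, open to any effect the drug has upstream. Lysosomal enzyme corresponds to the reversed forks, and Golgi export to their formation. Bafilomycin's pump acidifies the Golgi too, and prolonged treatment can leave the rescued protein there, apparently unable to depart. Mirin may inflate supply, whereas this would reduce it, so I'd risk dismissing a real lysosomal route. A more selective pump inhibitor wouldn't help, since both sites use that pump.

I'll fractionate without bafilomycin, because location after treatment needn't be the site of normal degradation. I'll capture magnetite-loaded lysosomes from both lines, check for Golgi and ER contamination, and blot for intact enzyme and small FLAG-bearing stubs that staining could overlook. Half the cultures will stay untreated, and half will get E64d, leupeptin and pepstatin A for the last 24 hours, in case digestion leaves too little to show delivery.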